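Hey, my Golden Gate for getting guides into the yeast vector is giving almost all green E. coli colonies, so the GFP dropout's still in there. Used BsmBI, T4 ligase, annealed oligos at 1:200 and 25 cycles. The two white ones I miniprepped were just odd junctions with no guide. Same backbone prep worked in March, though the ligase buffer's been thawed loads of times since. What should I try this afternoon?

My best bet is the ligase buffer, since its ATP and DTT degrade with repeated thawing. Use a fresh tube, or add ATP to 1 mM and DTT to 10 mM. Tired BsmBI is next, so borrow a newer tube if you can.

Before setting up, check the oligo overhangs against the cut vector, including orientation, and make sure the guide contains no BsmBI site. Wrong overhangs or failed annealing would also explain the empty junctions. Reanneal at 10 µM each in buffer with 50 mM NaCl, heating to 95°C for five minutes and cooling slowly. Phosphorylating with PNK helps, and is essential if the backbone is dephosphorylated.

Use about 75 ng of backbone and 1 µl of 1:200 duplex in 10 µl. Run 25 cycles of five minutes each at 42°C (37°C for Esp3I) and 16°C, then finish with ten minutes at 60°C. For BsmBI, an extra 15 minutes at 55°C before that helps remove surviving green plasmid.

Alongside, run a March guide if you have one, and digest some backbone for a gel. No released dropout points to the enzyme, while success with only the old guide points to the new oligos. If both assemblies fail despite good cutting, gel purify the cut backbone and ligate separately with new ligase.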